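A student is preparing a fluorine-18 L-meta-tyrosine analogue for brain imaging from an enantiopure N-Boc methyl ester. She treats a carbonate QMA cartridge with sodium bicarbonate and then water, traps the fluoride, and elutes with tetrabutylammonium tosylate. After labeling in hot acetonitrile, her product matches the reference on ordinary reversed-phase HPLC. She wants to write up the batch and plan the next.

1. What would reporting pure L product get wrong? It would overlook probable, nearly complete racemization, which an achiral column cannot reveal.
2. Why didn't her mild elution prevent this? Tosylate releases the resin's basic anions and protects this ester scarcely better than hydroxide. Bicarbonate treatment gives a more basic eluate than rinsing with water alone.
3. Which change should matter most? She should adopt N-trityl and tert-butyl protection, which probably makes the alpha proton harder to remove. Support for that choice is limited, so she should verify precursor and product by chiral HPLC.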